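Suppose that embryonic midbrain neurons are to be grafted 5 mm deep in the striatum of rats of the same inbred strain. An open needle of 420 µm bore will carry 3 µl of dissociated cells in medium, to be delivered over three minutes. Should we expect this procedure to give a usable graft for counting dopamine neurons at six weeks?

Immune rejection comes to mind first, but donor and host share an inbred background.

A subtler matter is that the needle descends with its mouth exposed. Tissue can intrude into a bore of this size and press on the load. When that load is a soft column of prearranged cell bodies and axons, it can be compacted lengthwise before it leaves the needle. The harm, though, depends on there being an arrangement to lose.

These cells are dissociated. They have no fixed positions or long tracts, and the liquid around them simply flows when pushed. An ordinary open needle is the right instrument. Expect a deposit around the injection site, in which a minority of the dopamine neurons survive and grow new fibres, as is usual for such grafts. Lower the needle, inject at the planned rate, wait a few minutes, and withdraw slowly.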